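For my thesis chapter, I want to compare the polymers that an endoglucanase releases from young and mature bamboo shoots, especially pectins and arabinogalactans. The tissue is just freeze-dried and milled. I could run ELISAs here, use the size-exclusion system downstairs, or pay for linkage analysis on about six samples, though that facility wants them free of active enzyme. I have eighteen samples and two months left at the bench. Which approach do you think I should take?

I'd run ELISAs on all eighteen, then send three young and three mature biological replicates for linkage analysis. Antibodies distinguish pectins from arabinogalactans, which size exclusion alone can't.

First make alcohol-insoluble residue and destarch it, since free sugars and starch would distort the comparison. Digest equal masses with purified endoglucanase alongside buffer-only and enzyme-only controls, then chill, spin cold and freeze aliquots. Even brief boiling can lower soluble arabinogalactan and RG-I signals, probably by precipitating protein-linked glycans. Try LM19, LM20, LM5, LM6 and LM2, piloting dilutions on one sample of each age.

Book the facility now and aim to submit by week four. Freezing won't inactivate the enzyme, so ask whether boiling is sufficient, and compare heated and unheated buffer controls in your pilot. If signals fall, submit the boiled liquid with any precipitate included. Request carboxyl reduction, or you'll miss the galacturonic acid linkages.

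Use size exclusion if polymer size is central to your argument, or if high sugar with weak ELISA signals suggests fragments too small to coat.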